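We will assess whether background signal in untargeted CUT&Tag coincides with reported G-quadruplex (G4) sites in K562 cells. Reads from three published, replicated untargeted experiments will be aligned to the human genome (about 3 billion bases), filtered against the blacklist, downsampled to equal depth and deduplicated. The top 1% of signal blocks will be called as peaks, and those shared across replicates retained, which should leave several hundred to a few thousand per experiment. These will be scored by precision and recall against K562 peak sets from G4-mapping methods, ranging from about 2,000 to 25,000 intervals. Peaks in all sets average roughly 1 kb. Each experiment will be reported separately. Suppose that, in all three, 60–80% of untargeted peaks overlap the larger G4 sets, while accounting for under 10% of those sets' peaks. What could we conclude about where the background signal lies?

Let's start with how much overlap we would get by accident, since a large reference set is easier to hit. Our largest has 25,000 intervals of about 1 kb. A randomly placed 1 kb peak touches one if its centre falls within a window of about 2 kb, so the total target is roughly 50 million bases out of 3 billion, or 1.7%. Allowing for unmappable and blacklisted sequence takes us to about 2%. We are seeing 60–80%, which is thirty to forty times higher. For chance to explain that, the usable genome would have to shrink to around 70 million bases.

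Next, does the low recall undermine the high precision? If we have 2,000 untargeted peaks and 70% overlap, we hit about 1,400 of 25,000 G4 intervals, or 5.6%. That is simply what unequal set sizes give us. Because we kept only the strongest reproducible blocks, it also doesn't show that the other G4 sites are free of background.

Now, why might the two coincide? Tn5 favours accessible chromatin, and mapped G4s are concentrated at open, GC-rich promoters. That shared preference could explain much of the overlap, but it would be a reason for the colocalization, which remains real. We would need a comparison with accessibility-matched sites to claim any preference for G4 structures themselves.

So we can conclude that, in all three experiments, the strongest reproducible background lies mostly at reported G4 sites, far more often than random placement predicts, and occupies a small subset of them. This doesn't show that Tn5 recognizes G4s or that those G4 calls are false. It does mean that a CUT&Tag peak at these sites needs to show enrichment over a matched untargeted control before we treat it as evidence of a G4.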